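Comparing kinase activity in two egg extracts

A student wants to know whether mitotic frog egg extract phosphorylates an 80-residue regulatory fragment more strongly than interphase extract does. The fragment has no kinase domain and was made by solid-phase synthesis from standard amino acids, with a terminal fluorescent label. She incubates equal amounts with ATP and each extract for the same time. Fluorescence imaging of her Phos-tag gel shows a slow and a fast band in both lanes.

Most people would first calculate slow/(slow + fast) for each lane and compare the values, and here that is correct. Endpoints can mislead when a substrate is produced in E. coli, because the host may attach phosphate before the assay begins. This fragment was assembled chemically from unphosphorylated building blocks, so its starting phosphorylated fraction is zero. It needs no phosphatase pretreatment or repurification. With the usual checks on loading and band identity, the student can take the larger shifted fraction as greater net phosphorylation by that extract.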